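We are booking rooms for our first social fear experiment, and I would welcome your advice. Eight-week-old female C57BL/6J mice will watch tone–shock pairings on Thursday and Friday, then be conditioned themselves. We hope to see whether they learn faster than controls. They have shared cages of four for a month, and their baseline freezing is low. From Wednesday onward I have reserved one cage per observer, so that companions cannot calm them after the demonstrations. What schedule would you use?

Cancel the extra cages. Companions can buffer fear, but C57BL/6J observers housed alone from the day before observation tend to freeze less during their own conditioning. Watching can roughly double freezing in grouped mice, and you could lose part of that gain.

On Wednesday, put each established group in one clean cage, away from the demonstrators.

On Thursday, give each observer five minutes in the chamber with one unsignaled, two-second, 0.5 mA shock. Then let her watch two demonstrators receive ten pairings, 120 seconds apart. Keep waiting mice outside the room, because distress calls can teach fear. Above all, return her to her usual companions overnight.

On Friday, repeat the demonstration, hold her alone for only about 15 minutes, and deliver five tones followed by five pairings. Compare percent freezing on trials 7–10 with that of equally housed and primed mice that watched tone-only or unpaired sessions.

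This advice rests on sparse evidence from young mice in mixed cages. You can check it in all-female groups by comparing both housing arrangements, each with its own controls.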